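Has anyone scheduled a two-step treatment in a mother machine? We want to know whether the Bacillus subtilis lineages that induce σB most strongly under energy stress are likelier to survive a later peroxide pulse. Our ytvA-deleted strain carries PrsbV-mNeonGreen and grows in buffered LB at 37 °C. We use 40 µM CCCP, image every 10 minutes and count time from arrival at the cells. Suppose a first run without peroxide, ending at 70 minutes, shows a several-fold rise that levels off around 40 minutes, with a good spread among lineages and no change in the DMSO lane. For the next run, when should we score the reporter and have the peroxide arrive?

The reporter levels off around 40 minutes, and the flat DMSO lane argues against the solvent or medium switch causing the rise. Deleting ytvA removes the main route by which imaging light could activate σB. Tubing delay is already excluded from the clock, although the second switch will need its own allowance.

Scoring at 10 or 20 minutes would catch lineages partway up, confusing early onset with strong induction. Protective proteins would also have had little time to accumulate, so an early challenge could miss a real benefit.

Waiting until 70 minutes or longer might seem to buy more protection. However, mNeonGreen is stable, so a plateau in slowly growing cells can mean that synthesis has already subsided. Meanwhile, CCCP keeps draining energy. Further waiting probably adds little defence and could make the brightest cells, if they are the most stressed, the least able to recover. Nothing in the pilot establishes viability at that stage.

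Fluorophore maturation does not justify a long delay either, because fluorescence trails protein production, and catalase and Dps should already be present when the signal flattens. Peroxide could itself alter fluorescence, but scoring beforehand avoids that. Slow growth could increase both brightness and tolerance, so any association will be predictive without proving that σB is responsible.

The peroxide dose matters more than another ten minutes of priming. If nearly everything lives or dies, even a good spread of induction will predict nothing.

I would score each mother at 40 minutes, relative to its own baseline, and have peroxide in CCCP-free medium arrive immediately after that frame, by about 42 minutes. Plain medium follows the pulse, with survival defined as resumed, repeated division. My two precautions are to choose a dose that kills roughly half of the primed cells and to include a CCCP-only lane with identical washout. I am fairly confident about this timing, but much less sure that brighter lineages will survive better.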